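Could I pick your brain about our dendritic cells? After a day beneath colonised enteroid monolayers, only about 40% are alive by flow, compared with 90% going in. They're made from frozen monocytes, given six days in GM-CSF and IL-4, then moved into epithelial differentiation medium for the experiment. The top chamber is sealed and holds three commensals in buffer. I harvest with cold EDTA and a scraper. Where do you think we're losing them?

My best bet is the epithelial medium, with scraping adding to the losses. The cells abruptly lose GM-CSF, IL-4 and probably serum, and any inhibitors in the medium may stress them further.

In order of likelihood, I'd address these:

- For the medium, keep both cytokines at your usual concentrations and omit any SB202190, A83-01 or DAPT during co-culture. Add 2 to 5% serum if the monolayer tolerates it.
- At harvest, collect the floating cells first, since these include many healthy DCs. Lift the rest with 2 mM EDTA on ice for 15 to 20 minutes, or Accutase, and pipette gently.
- Bacteria or acid may be crossing the monolayer. Check final TEER and basal pH, plate the basal medium, and cut the inoculum tenfold if there is breakthrough.
- Oxygen could run short if the seal also encloses the lower chamber, so make sure that side can exchange gas.

To separate these, run DCs for 24 hours in their own medium, in epithelial medium, beneath sterile sealed monolayers and beneath colonised ones. Harvest duplicates with and without scraping, and use counting beads, since percentages hide lost cells. The step where viability falls is your culprit.

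If they die even in their own medium, try another monocyte lot or fresh cells. If only colonised wells remain poor, add the DCs for just the final six hours.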